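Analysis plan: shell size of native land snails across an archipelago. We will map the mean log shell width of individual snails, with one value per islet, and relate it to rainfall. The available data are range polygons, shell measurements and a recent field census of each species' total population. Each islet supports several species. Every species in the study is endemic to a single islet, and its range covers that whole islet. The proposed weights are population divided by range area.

We will use the proposed weights. Such weights become unreliable when a range spans many mapping units and its average density misrepresents local numbers, in which case an unweighted species mean often does better. Each range here coincides with exactly one mapping unit, so population divided by area is the censused density on that islet. We will therefore calculate Σdt/Σd for each islet, where d is species density and t is mean log shell width. Area cancels, leaving the average over individuals, which we will regress on rainfall.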